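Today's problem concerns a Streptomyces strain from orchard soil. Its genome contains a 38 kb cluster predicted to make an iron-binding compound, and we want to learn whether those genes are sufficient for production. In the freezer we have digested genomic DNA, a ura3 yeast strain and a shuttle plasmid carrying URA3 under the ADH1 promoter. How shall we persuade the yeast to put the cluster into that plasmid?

Think about the two things that can happen to a cut plasmid. It can recombine with your target, or it can simply close again. If you cut between the promoter and URA3, closing restores expression, and 5-fluoroorotic acid kills that cell.

Now, where does the homology go? People usually squeeze it into that same gap, which holds roughly 130 bp. That leaves them with 50 bp hooks and sometimes no clones, probably because recombination is too weak.

But nothing obliges you to put it there. Yeast can use homology that lies back from the tips of a linear molecule. So place a kilobase of the left boundary ahead of the promoter and a kilobase of the right boundary beyond URA3, both facing as they do in the chromosome. Cut between promoter and gene as before. Recombination now swaps the entire cassette for your cluster, and that cell lives when you select for the backbone marker on the drug.

This arrangement has had little testing, so prove each capture by PCR and a restriction digest.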